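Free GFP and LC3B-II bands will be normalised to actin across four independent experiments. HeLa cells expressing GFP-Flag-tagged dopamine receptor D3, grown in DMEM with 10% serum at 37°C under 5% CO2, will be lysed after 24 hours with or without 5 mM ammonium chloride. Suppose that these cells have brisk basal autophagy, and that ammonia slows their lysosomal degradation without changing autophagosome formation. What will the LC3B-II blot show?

LC3B-II is made when cytosolic LC3B-I is joined to phosphatidylethanolamine on forming autophagosomes. The fraction on the inner membrane is destroyed after fusion with lysosomes, so the band reflects a balance between production and removal. Ammonium chloride supplies ammonia, which diffuses into lysosomes, becomes protonated and raises their pH, slowing the acid proteases.

One consideration is whether 5 mM is enough, since higher concentrations are often used to block lysosomes fully. A partial block would be hard to see if autophagy were sluggish or the exposure brief. Here basal turnover is brisk, formation continues unchanged, and 24 hours allows many rounds of delivery. Even incomplete inhibition will raise the amount present: as a rough illustration, halving the removal rate would eventually double it.

The blot should therefore show a stronger LC3B-II band in ammonium chloride-treated cells than in untreated cells. It will run at about 14–16 kDa, just below LC3B-I at about 16–18 kDa, because lipidation makes it migrate faster. We will measure LC3B-II relative to actin on unsaturated exposures and compare each treated sample with its own control across the four experiments.

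Under the stated assumptions, the increase will be read as accumulation caused by slower lysosomal clearance. It will also confirm that the treatment acted on the cells, providing the context for interpreting any change in free GFP released from the receptor.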